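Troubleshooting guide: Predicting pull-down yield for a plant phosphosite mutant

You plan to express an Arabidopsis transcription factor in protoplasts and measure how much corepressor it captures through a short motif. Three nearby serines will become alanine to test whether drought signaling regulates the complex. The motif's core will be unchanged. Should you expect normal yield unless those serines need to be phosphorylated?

Yield could drop either way. Alanine beside an anchor weakens 53BP1 binding to DYNLL1, probably directly, so check that risk in your pair. Map the corepressor's whole predicted contact stretch, and mutate serines within it separately and together. Assay these, the parent and a core-disabled control with and without phosphatase, confirming complete dephosphorylation. If a mutant remains below the treated parent, the residue matters. If only the parent drops, meeting the mutant, phosphate probably matters. When a flanking change weakens binding, first try sparing the entire stretch, and confirm normal capture.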